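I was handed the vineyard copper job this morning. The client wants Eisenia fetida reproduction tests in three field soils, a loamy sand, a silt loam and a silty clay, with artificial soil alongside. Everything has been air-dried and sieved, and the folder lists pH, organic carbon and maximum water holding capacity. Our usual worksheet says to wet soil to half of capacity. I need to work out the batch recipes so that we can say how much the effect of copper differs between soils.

What would half of capacity mean to a worm in the silty clay? Most of that water would sit tightly in fine pores. The 40–60% rule works for artificial soil, but a fine soil can be around −1,600 hPa even at 60%. I could lose reproduction before adding any copper, so I need equal suction across all four.

I'll pack triplicates as in the vessels, record dry bulk density, saturate them, and equilibrate them on the suction table and pressure plate from pF 0 to at least 2.5, where pF is log10 of suction in hPa. From the fitted curves I'll find the artificial soil's pF at 55% of capacity, probably about 1.6 (−40 hPa), and read each field soil's volumetric content θ there.

Then w = θ × water density/dry bulk density, and I add dry mass × (w − existing gravimetric content), copper solution included. If that means 65–80% of capacity, I'll document it and proceed. The target rests on few soils, so I'll check that my controls breed comparably.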